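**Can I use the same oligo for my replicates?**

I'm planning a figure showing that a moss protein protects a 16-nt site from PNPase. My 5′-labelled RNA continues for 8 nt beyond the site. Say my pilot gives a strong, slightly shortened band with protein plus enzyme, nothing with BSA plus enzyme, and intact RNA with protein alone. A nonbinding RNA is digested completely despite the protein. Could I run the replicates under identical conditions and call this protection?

**Best answer**

A band like that arises when PNPase digests from the 3′ end and stalls at a bound protein. With some short sites, a tailed RNA is instead destroyed despite binding, although labs get differing results. That is when ending the RNA 0–1 nt after the site is worth trying.

Your pilot, however, would already show a fragment that depends on both your protein and its target, under the very conditions you intend to use. Keep the oligo, run your replicates and report the shortened band as specific protection.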